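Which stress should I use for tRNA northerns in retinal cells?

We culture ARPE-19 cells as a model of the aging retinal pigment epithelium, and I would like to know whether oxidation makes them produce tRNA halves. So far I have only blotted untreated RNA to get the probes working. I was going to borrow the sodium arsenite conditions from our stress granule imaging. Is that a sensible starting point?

Start with 100 µM menadione for 2 hours instead. In U2OS cells, the antioxidant N-acetylcysteine blocks cleavage caused by menadione but not by arsenite, so arsenite could falsely implicate oxidation. Menadione both liberates RNases from RNH1 and inhibits the RTCB ligase. Arsenite does only the first, and peroxide only the second.

Reports vary between labs, so titrate dose and time in ARPE-19, following halves and precursor tRNA-Tyr fragments, which mark RTCB inhibition. Check that 5 mM N-acetylcysteine prevents the halves, then confirm with a non-thiol antioxidant, because thiols can react with menadione.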